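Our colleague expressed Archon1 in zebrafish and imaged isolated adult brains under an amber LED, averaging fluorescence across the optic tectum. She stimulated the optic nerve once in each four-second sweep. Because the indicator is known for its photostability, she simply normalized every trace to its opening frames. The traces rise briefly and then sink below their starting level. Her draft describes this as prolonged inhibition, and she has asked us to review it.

The inhibition is not yet established. Archon1's stability in laser-lit single cells does not predict drift in LED-lit tissue, where recordings can be dim and lose several percent within seconds, possibly through fading autofluorescence. Evidence is limited, so she should measure this in her own preparation. She should record matching sweeps without stimulation in each field, subtract them from the stimulated traces, and divide by resting fluorescence. The same correction should flatten a separate unstimulated sweep. Only a dip clearly larger than the remaining error deserves a biological interpretation.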